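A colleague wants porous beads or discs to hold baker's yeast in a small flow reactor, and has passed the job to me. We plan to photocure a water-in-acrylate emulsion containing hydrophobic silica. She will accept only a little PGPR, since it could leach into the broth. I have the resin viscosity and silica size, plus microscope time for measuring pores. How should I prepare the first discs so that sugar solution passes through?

Silica-covered droplets are likely to cure into sealed pockets, so the little PGPR I have must open them. If I blend it with the silica first, I may get no stable emulsion. If I wait until the water is all incorporated, too little may get through the particle shells.

I will disperse silica and photoinitiator in the resin, and separately dilute the PGPR with an equal weight of reserved monomer. A reasonable starting dose is 2.5 wt% of monomer, if she accepts it. Then I will split the aqueous phase into three, shake in two shares successively, add the PGPR, and shake in the last share before curing. I will use 25-second bursts by hand, as centrifugal mixing can fail with particles even when it works with surfactant alone.

Silica and photocuring take me beyond the redox-cured hydroxyapatite system behind this advice, and other groups' results are mixed. Three vials should test it, with equal PGPR going in first, before the last share, or afterward. I will record stability and look for openings between pores in electron micrographs.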